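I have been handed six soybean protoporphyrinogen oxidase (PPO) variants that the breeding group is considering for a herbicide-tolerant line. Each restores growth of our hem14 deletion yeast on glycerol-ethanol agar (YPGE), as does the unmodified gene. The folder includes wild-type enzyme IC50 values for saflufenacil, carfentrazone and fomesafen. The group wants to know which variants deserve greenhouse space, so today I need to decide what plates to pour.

My first thought was one batch of agar with each herbicide a little above its IC50. But plates can need 200–600 times that value, so wild type would probably grow and all six candidates would look tolerant. I also need a separate pH for each compound, since acid strengthens saflufenacil's effect and weakens carfentrazone's.

Could I split the difference? Weak-acid uptake probably follows the uncharged fraction, 1/(1 + 10^(pH − pKa)). With a pKa of 4.4, saflufenacil is 96% uncharged at pH 3 and 20% at pH 5, so compromising costs me about fivefold. The equation does not account for carfentrazone, which means I have to test each compound.

I will make YPGE at pH 3 and pH 6, adding acid only after the autoclaved agar has cooled, so that it still sets. From 100 mM stocks in DMSO, I will add 5 mL of saflufenacil per liter at pH 3 for 500 µM, and 1 mL of carfentrazone per liter at pH 6 for 100 µM. I must look for precipitate and note whether our carfentrazone is the ester or the acid.

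My herbicide-free controls will contain 0.5% DMSO at pH 3 and 0.1% at pH 6. All the soybean constructs should support growth there, and empty vector should not.

The deciding step is to run wild type alone, in twofold dose steps at both pH values, and pick a condition for each herbicide that almost eliminates growth. My starting numbers have only narrow, qualitative support and may shift with our enzyme, promoter, strain and inoculum. Afterward I will spot the candidates beside wild type in about four biological replicates, scoring each against its matched control.

Fomesafen may never stop wild type, however well it inhibits the enzyme. In that case I will request enzyme or plant tests. I will also tell the breeders that plate doses neither rank herbicides nor predict field tolerance.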